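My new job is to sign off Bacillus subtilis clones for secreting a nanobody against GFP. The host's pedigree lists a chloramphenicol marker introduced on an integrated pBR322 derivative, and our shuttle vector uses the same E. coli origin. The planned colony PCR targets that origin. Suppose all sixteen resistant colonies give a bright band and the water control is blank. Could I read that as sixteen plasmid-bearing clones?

I couldn't. That earlier integration could have left the origin in the chromosome, and a water control would never reveal it. I need an untransformed-host reaction. If it gives a band, I'll replace the primers.

Nanobody primers would establish only that the gene is present. With shared sequence, the vector may have recombined into the chromosome, keeping the cells resistant without free plasmid.

I'll therefore miniprep several clones after lysozyme treatment and compare their DNA, uncut and digested, with our original stock. Only those with free plasmid and a complete fragment pattern get my signature.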